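If I surveyed lakes, I'd assume that deleting the known non-photosynthetic cryptophytes from my sequence reads left only photosynthetic algae. From my reading, it needn't. Other cells lacking chloroplasts probably get the same taxonomic labels, and their share changes through the season, so even the curve's shape can mislead.

What I take from this is that removing familiar exceptions doesn't identify the remainder, and that no fixed correction works when the hidden group varies.

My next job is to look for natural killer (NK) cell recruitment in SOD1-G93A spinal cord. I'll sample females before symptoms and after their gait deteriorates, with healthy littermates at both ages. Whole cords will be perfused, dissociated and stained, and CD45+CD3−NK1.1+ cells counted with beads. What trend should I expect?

I too am removing a familiar exception, T cells, and naming what's left. Disease stage is my season, and myeloid cells could be my hidden group. The resemblance is only logical, so it can't tell me when they would enter the gate.

For that I need a particular fact: in symptomatic cord, microglia and CD45-high F4/80+ cells can be NK1.1-positive. I'd have blamed sticky antibody, but microglia upregulate the gene, Klrb1c. So I expect a late rise, possibly without a single extra NK cell, and subtracting the early count won't rescue it.

The literature is divided, with some reports of true infiltration, so I must check my own animals. I'll add CX3CR1 and F4/80, and plot NK1.1+ microglia and macrophages as separate series. My NK curve will contain only nonmyeloid CD3−NK1.1+NKp46+CD49b+ cells. If that still rises, I'll seek confirmation with NKp46 in sections, staining spleen alongside.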